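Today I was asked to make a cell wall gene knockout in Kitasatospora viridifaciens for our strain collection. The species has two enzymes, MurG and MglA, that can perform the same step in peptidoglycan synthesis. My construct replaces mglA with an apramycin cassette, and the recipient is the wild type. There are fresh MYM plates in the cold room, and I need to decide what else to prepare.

I would need high-sucrose L-phase medium if I were removing murG, because that mutant can be unrecoverable on MYM despite growing well there later. In that case, the cell must switch to relying on its backup enzyme.

Here I am removing the backup itself, and the wild-type recipient keeps murG. The mglA deletion is readily obtained on MYM, so the plates we have will do. I will conjugate, select with apramycin, counterselect the donor with nalidixic acid, screen for loss of the backbone, and confirm by PCR that mglA is gone.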